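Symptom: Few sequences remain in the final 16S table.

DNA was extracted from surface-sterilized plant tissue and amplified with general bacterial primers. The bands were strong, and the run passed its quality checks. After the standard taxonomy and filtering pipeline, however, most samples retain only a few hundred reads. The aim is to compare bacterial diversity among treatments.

Likely cause: Look at the discarded reads. If they are chloroplast or mitochondrial, host templates dominated the PCR. Resequencing the same libraries mostly buys more host.

First remedy: Sequence a small batch with the chloroplast-discriminating V5–V7 pair 799F/1193R, excising the bacterial band from below the mitochondrial one. This may virtually eliminate host reads or leave more than nine in ten. Outcomes are inconsistent across laboratories, so classify reads from your own material. A gel cannot settle the matter, because chloroplast and bacterial products run together.

If host reads persist: Design oligos that match the remaining organelles' rRNA genes exactly and bacteria poorly. Give them a 3′ C3 spacer to prevent extension and a melting temperature above the primers'. Add them to the first PCR, initially at five to ten times the primer concentration, and tune dose and annealing temperature together. Retain size selection.

Verification: Sequence about three extracts with and without blockers, plus a blank, and look for lost taxa. Divide the bacterial depth you need by the lowest bacterial fraction under your chosen protocol to set reads per sample.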